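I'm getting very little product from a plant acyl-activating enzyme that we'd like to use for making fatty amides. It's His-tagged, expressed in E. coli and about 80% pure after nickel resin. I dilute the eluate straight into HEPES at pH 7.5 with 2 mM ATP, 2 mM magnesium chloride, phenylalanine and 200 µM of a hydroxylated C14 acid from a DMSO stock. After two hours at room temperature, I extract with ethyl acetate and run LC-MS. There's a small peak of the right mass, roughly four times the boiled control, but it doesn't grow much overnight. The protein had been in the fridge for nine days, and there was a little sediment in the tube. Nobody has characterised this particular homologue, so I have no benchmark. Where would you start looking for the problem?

I'd start by checking whether it is really an amide-forming enzyme. Most plant acyl-activating enzymes are CoA ligases, and without CoA they can make a little amide when an amine attacks the acyl adenylate. That would fit your small peak. Add 0.5 mM CoA and look for acyl-CoA by LC-MS after a methanol quench, because it won't extract into ethyl acetate. Check the family too, since a GH3 protein is much more likely to make amides directly.

Next I'd suspect tired protein, given nine days in eluate, the sediment and the stalled reaction. Make a fresh prep, desalt it the same day to remove imidazole, and freeze aliquots in 10% glycerol. Compare it with the spun-down old stock at equal soluble concentrations, around 2 to 5 µM.

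The substrates may also be wrong, as both are guesses for an uncharacterised homologue. Try plain C8 to C16 acids alongside your hydroxylated one, with an amino acid mixture at about 1 mM each. Keep DMSO below about 2%.

For all of these, raise magnesium to 10 mM, since your ATP binds most of what you have, and add 1 mM DTT and about 1 U/mL inorganic pyrophosphatase to relieve product inhibition. Use pH 8 and sample at 15 minutes, one hour and four hours. One afternoon comparing old and fresh protein, with and without CoA, should separate the first two explanations. Include no-ATP and empty-vector eluate controls, because at 80% purity an E. coli contaminant could give a trace. Acidify to pH 2 or 3 before extracting the amide, and spike in a related N-acyl amino acid to check recovery.

If it proves to be a CoA ligase, pair it with an N-acyltransferase, or try 50 to 100 mM amine at pH 8.5 to 9 to favour direct capture. If fresh protein does little with any acid, I'd switch to a characterised homologue.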